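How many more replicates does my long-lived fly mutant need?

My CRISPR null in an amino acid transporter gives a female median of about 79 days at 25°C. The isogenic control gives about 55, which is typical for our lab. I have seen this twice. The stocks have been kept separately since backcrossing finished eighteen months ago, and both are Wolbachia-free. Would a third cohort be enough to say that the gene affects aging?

The standard recipe is to backcross, exclude Wolbachia, and replicate, but none of that controls for a virus persisting in one stock. A third cohort would inherit it just as the first two did.

The main suspect is Nora virus, which travels in feces and lives unnoticed in many collections. A control carrying it can make an otherwise equivalent mutant appear to live 30–60% longer. Getting 45–60 days routinely proves little, because your control might be routinely infected. Depending on food and background, healthy flies can reach 70–90, right where your mutant sits.

Budget at least two generations for the following preparation before your next run.

1. Check every stock by RT-qPCR, especially the control. Target Nora and preferably Drosophila A, C, and sigma viruses too. Run a positive control and a fly reference gene. Pick flies at least three weeks old, as titres in routine stocks are often low.
2. If one line is positive, clean them all so that handling stays equal. Embryos go into 3% bleach for three minutes, then through two distilled water rinses lasting a minute apiece. This cannot reach sigma virus inside the egg.
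3. Let them pick up bacteria from fresh food, or add cultured commensals. Feces or used vials from untested controls could reinfect the lot.
4. Verify that the offspring are negative before collecting. Then keep their flipping separate and test aged flies from each cohort, because cleaned stocks do not necessarily stay clean.
5. Redo at least three independent cohorts with an extra wild-type strain. Watch for swollen abdomens before death, a nonspecific warning. Use ANOVA on cohort medians with multiple-comparison correction, since flies sharing a vial are not independent.

The evidence on how much Nora costs is limited, and the effect may be milder in your flies. Your rerun will tell you whether cleaning matters. A control that rises to meet the mutant points to some removable microbe, while a lasting difference calls for rescue or an independent allele.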